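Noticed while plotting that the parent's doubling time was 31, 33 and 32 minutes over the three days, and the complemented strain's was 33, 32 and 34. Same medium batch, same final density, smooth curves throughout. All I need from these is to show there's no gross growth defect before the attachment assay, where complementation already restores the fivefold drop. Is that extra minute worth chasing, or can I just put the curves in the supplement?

Put the curves in the supplement; that minute isn't worth chasing. The means are 32 and 33 minutes, a difference of about 3%, and each strain varies by two minutes from day to day. With the same final density and smooth curves, you've shown there's no gross growth defect, and complementation restoring the fivefold drop is the result that matters.

Plot the curves on a log OD axis and write something like: "The parent and complemented strains grew similarly (doubling times 32 ± 1 and 33 ± 1 min, mean ± SD, three independent experiments) and reached the same final density." If you have the mutant's curve, put it on the same panel, since that's the one readers will look for when judging the attachment defect. Then carry on with the attachment assay.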